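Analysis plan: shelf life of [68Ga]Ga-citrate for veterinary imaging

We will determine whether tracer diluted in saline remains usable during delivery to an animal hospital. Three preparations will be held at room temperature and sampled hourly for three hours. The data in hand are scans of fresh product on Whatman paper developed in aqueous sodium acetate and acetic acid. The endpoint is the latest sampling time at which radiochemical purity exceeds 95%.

All time points will be measured on iTLC-SG. On paper in this buffer, free gallium can divide between Rf 0.2 and 0.95, where the product also runs. Gallium released during storage could therefore be counted as intact tracer, lengthening the apparent shelf life. The existing scans will be excluded because reintegration cannot resolve the overlap.

The mobile phase will contain 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Because findings differ between laboratories, the analyst will first run generator eluate and product separately on both supports. On iTLC-SG, eluate must give one peak near Rf 0.1 and nothing in the product region around 0.9.

Scans will be divided at the baseline near Rf 0.5. After background and decay correction, purity (%) will equal 100 × product counts / total counts.

A companion iTLC-SG strip in acid-citrate-dextrose solution A will give colloid as the percentage of counts at the origin. This will be reported without further subtraction, since the acetate result should already count it as an impurity.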